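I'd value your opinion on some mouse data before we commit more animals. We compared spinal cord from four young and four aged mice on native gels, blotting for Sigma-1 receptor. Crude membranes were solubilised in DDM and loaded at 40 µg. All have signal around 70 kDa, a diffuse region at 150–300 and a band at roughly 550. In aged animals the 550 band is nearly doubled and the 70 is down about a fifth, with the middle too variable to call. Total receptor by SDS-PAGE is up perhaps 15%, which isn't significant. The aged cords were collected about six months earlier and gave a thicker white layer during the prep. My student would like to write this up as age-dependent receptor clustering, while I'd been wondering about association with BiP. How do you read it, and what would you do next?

I wouldn't call it clustering yet: age is confounded with both storage and the prep, and the 550 band may not be receptor. My first suspect is solubilisation. The white layer is almost certainly myelin, and extra lipid leaves less effective DDM at the same protein concentration, which could give exactly this shift towards larger species. Next are antibody background and aggregation or oxidation during six more months in the freezer, followed by a real age effect.

Check the band's identity first. Heavily loaded native Sigma-1 receptor blots of RIPA lysate can show a nonspecific top band even when the antibody is clean on SDS-PAGE. In DDM yours could be real, so request frozen knockout cord, ideally aged, and run it beside your samples at 25 and 40 µg. Accept only regions that disappear in the knockout, since fading at the lower load won't settle it.

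Even if it's real, migration can't distinguish self-association from a bound partner. BiP is a reasonable candidate, but nothing here points to it specifically, and bound detergent makes the sizes unreliable for counting 25 kDa subunits.

Before using more animals, take leftover membranes from both groups, match their protein concentrations and solubilise at 2, 4 and 8 g DDM per g protein. Clear at 100,000 g for 30 minutes and check the pellets for receptor by SDS-PAGE. If the groups converge as detergent rises, you have your explanation. If material allows, also remove myelin, which floats on 0.85 M sucrose, and treat an aliquot with DTT to test for disulfide-linked aggregates. Quantify the receptor-specific regions as fractions of their sum, which takes care of the 15% difference in total. Exclude the 550 if it persists in the knockout, or it will inflate your oligomer estimate.

A difference that survives would justify a new cohort, collected together, stored identically and processed blind with myelin removal. That is the only clean way to exclude storage. Match sexes and size it from your observed variance, allowing for an effect smaller than twofold.

I'd test BiP at that stage by immunoprecipitating the receptor, with an IgG control and ideally knockout tissue, or by antibody supershift. Comigration alone would mean little for such an abundant chaperone. Meanwhile, your student can accurately describe a preliminary increase in a roughly 550 kDa immunoreactive band of unconfirmed identity in the aged samples.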